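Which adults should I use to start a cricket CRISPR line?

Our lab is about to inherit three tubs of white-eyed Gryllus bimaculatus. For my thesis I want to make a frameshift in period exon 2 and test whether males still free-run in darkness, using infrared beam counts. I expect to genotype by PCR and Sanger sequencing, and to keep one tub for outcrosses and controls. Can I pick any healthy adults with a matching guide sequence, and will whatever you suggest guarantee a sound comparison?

Pick adults shown to have two intact copies of period, and hold outcross mates and controls to the same standard. A matching guide sequence does not establish that. One white-eyed colony already harbors a null deletion, with transcripts missing exons 2–10 and hence the start codon and PAS domains. Its homozygotes look like botched PCRs, and heterozygotes should look perfectly normal on a trace. If it is in your tubs, null controls would narrow your difference, and a frameshift over the deletion would appear homozygous.

Begin with a gel for exons 1, 2 and 3, plus an unlinked amplicon and known wild-type DNA. If either control is blank, extract or amplify again. With good controls, loss of exons 2 and 3 earns the cricket its own cage. Exon 1 survives in the known allele. Confirm with PCRs along the gene and by sequencing an exon 1 to 16 product from head cDNA.

Carriers still give bands, so next do replicate qPCR on leg DNA, comparing exon 2 with a single-copy autosomal locus. Set the ratio to 1 using an uninjected cricket with two exon 2 alleles. Keep animals near 1 and repeat borderline ones. Check anything near 0.5 or zero with exon 3, in case a primer simply mismatches, and retire confirmed cases.

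You can rely on Sanger at the target if an uninjected animal shows two alleles there. Injected animals can mimic this through mosaic editing. Sanger is also fine for an unedited cricket if it or both parents already have verified sequence and normal copy number across the gene.

Is this guaranteed? No. Breeding from screened animals is the first thing to try, and it is not a proven cure. The qPCR's accuracy here is also unestablished, so validate it with DNA of known copy number. Even a good assay only counts the exons tested. Background mutations might contribute to abnormal rhythms, although they are unlikely to be the main cause in that colony.

Go ahead with two-copy breeders, and count copies again in their progeny and in every mutant that looks homozygous.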